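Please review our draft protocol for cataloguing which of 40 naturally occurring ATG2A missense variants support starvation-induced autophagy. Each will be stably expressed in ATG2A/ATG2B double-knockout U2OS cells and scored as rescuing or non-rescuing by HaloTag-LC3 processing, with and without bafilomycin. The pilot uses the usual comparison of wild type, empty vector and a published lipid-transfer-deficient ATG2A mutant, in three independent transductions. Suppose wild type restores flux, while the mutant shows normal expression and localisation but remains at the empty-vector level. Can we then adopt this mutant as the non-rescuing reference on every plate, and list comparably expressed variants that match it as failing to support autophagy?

I need to know whether matching this mutant means the same thing as having no ATG2 activity. A lipid-transfer mutant might retain some function, which would set my floor too high and make weakly active variants look dead. But the pilot puts it at the empty-vector level across three independent transductions, while wild type restores flux, so any residual activity is below what this assay resolves.

The mutant also differs from empty vector in placing a full-length protein at the phagophore, where it could occupy binding partners and suppress autophagy. That would worry me in cells with endogenous ATG2A or ATG2B, but both are gone here. If it were suppressing some remaining ATG2-independent processing, I would expect it to fall below empty vector, and it doesn't. Normal expression and localisation also rule out a failed construct as the reason it is inactive.

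Next I consider whether the readout could differ between lines for other reasons. ATG2-deficient cells accumulate lipidated LC3 on stalled structures, which would confound LC3-II levels or puncta counts. HaloTag processing instead reports delivery to lysosomes, with bafilomycin confirming that the cleavage is lysosomal. Expressing the released fragment as a fraction of total Halo signal accounts for differences in reporter abundance.

A variant could fail simply because little protein is made, but the list is restricted to comparably expressed ones. It could also fail through mislocalisation or lost partner binding, yet it would still be failing to support autophagy, and the catalogue makes no claim about lipid transfer. Overexpression might let a mildly impaired variant rescue, but that would not put a functional variant on the non-rescuing list.

I see little risk of misclassification from this reference. I would adopt the mutant on every plate and list comparably expressed variants that match it as failing to support starvation-induced autophagy in these cells, as drafted.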